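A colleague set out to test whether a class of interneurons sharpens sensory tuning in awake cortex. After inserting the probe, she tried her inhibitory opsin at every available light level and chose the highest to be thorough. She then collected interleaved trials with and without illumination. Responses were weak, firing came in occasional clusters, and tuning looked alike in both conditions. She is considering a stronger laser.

More power should wait. Awake cortex needs inhibition to keep recurrent excitation stable, and excessive silencing can erase sensory responses and leave lasting burstiness. If the interneurons shape tuning through recurrent activity, disrupting that activity during setup could hide their role. Interleaving offers no protection, because both conditions inherit the disruption.

Her clustered firing fits this explanation, but bleeding, drilling heat, or repeated penetrations could also cause it. Without a recording from before illumination, the null is unresolved. She should repeat the work, preferably in unexposed animals.

1. Record spontaneous firing, burstiness, and reference sensory responses before using any light. Confirm that activity is sustained.
2. With no stimulus, deliver brief pulses beginning at a dim level. Stop as soon as firing clearly increases, and keep that intensity. This step matters most, because even a quick look at higher settings could affect everything afterward.
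3. Calculate 100 × (on − off)/off from spontaneous population rates. Use 25–100% as a working range, and match the increase when comparing cell types. Titrate each animal, since brightness is an unreliable guide to suppression.
4. Interleave the conditions. For auditory sweeps, include about 5–40 octaves/s and illuminate from 500 ms before onset to 300 ms after offset. Recalibrate the numbers for other areas, depths, or opsins.
5. Subtract each condition's own baseline from the 200 ms before the stimulus, and set negative responses to zero. For upward and downward responses U and D, compare |U − D|/(U + D).
6. Repeat the first step's measurements after calibration and at the session's end. If they have shifted persistently, a null says little about normal function.

That last check is how she learns whether the concern applies to her preparation. The lasting change rests on one lab's unquantified experience, and others' results are mixed. Even with stable cortex, she should expect a partial effect, and finding none under partial suppression would not exclude a contribution.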